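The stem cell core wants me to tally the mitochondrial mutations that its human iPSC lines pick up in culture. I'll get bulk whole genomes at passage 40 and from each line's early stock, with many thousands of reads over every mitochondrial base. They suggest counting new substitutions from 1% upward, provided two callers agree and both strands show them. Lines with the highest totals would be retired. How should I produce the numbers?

Retiring a line is costly, so I need to know what the lowest calls contribute. In bulk tumor genomes, this sort of filtering can let through extra T>G substitutions at a 1% floor despite huge depth, possibly padding the totals. That hasn't been established for stem cells, but it gives me a reason to look.

I'll pool the new calls across lines and draw two strand-resolved spectra, one for 1–5% and one for above 5%, with control-region calls plotted apart. I'm looking for added T>G or vanishing strand bias in the lower range.

If the two have the same shape, I'll count lower and use a fresh library to confirm any call that decides a line's fate. If they differ, my first move is to count only variants above 5% at passage 40 and below 1% in the stock. The same goes if the calls are too sparse to judge.

Until those plots support going lower, the core gets totals above 5%, clearly marked with that floor.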